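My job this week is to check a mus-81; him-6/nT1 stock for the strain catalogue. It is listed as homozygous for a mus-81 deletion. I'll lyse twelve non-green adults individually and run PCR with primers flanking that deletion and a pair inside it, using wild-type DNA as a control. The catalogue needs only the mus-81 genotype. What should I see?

I'm sampling animals that all came through one maintenance scheme, and such a scheme can leave its mark on a result that then gets blamed on the genes. This very stock is an example. Its homozygotes give no viable progeny, whereas the same genotype from an hT2-balanced stock gives about 15–20%. The cause is unknown, and it would mislead me if I were measuring survival.

But I'm reading DNA from adults. Their eggs may well all die, and that can't put a deleted sequence back into the mothers.

I'll use the nT1 stock as it is. If the listing is right, all twelve should give the shortened flanking product and no internal product, while the control gives the internal band. On that result I'll enter the mus-81 genotype as confirmed.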